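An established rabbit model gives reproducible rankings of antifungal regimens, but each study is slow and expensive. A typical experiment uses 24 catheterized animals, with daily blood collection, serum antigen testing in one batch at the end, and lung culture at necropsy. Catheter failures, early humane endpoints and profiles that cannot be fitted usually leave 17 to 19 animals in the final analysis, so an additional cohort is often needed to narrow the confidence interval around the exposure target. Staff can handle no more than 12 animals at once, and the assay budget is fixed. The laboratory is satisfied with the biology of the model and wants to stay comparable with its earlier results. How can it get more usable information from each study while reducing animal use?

The biggest gain is likely to come from analyzing all animals together in a population pharmacokinetic and pharmacodynamic model. Losing five to seven of 24 is partly a consequence of requiring each profile to be fitted alone. A nonlinear mixed effects model can use partial profiles, so a rabbit whose catheter fails on day 3 still contributes. Humane endpoints should be modeled jointly as time-to-event data, because excluding the sickest animals biases the target.

I would first reanalyze two or three completed studies this way, restoring the excluded animals. That needs no new rabbits and shows whether the rankings hold and how much the interval narrows. Historical data can also inform control growth and variability, with allowance for differences between studies, although each new cohort should retain concurrent controls.

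If the antigen is galactomannan, check the baselines of the unfittable profiles. Some rabbits are persistently positive before infection and mimic treatment failures, so omit their antigen data but keep their drug concentrations. Prevalence is uncertain, and this colony may be unaffected. If it is affected, assay before catheter surgery and again within a day before inoculation, replacing confirmed positives before randomizing. Testing only at the end finds them too late.

Next, use the two groups of 12 as successive stages. Spread the first across a wide dose range, assay its samples, and choose the second group's doses to bracket the emerging target. Set the adaptation rule and required precision beforehand, including when the second stage can be reduced or skipped. Splitting the antigen testing costs some extra control wells, so reserve one kit lot and run the same pooled sera in both batches. If a single batch is essential, interim drug concentrations and lung cultures can guide the doses.

Keep the daily collections, but use simulation to choose which samples to assay, and freeze the rest. The wells saved can pay for baseline screening and for diluting saturated samples, which otherwise produce flat, uninformative profiles. Review catheter failures by operator and day, and approve ear vessel sampling as a backup. At every humane endpoint, collect timed blood and lung cultures.

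Leave the strain, inoculum, immunosuppression and endpoints unchanged, and report the conventional analysis alongside the new one for the first few studies. The first saving is likely to be the extra cohort, and I would go below 24 only when simulations with realistic losses support it.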